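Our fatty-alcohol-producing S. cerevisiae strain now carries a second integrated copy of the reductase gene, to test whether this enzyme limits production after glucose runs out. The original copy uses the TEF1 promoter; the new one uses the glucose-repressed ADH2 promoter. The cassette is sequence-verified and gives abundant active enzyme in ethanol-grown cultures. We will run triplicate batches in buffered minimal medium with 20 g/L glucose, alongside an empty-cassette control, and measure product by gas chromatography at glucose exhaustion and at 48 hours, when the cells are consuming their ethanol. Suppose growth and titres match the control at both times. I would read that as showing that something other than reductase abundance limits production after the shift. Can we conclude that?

Let's see what a match would have to mean. It counts against reductase limitation only if the new strain had substantially more reductase for long enough to make measurably more product. The sequence and the ethanol cultures dispose of a broken cassette, and a match at glucose exhaustion is expected because ADH2 has been repressed until then. So everything rests on the interval up to 48 hours.

How long is that, really? Depending on your inoculum, glucose might last 20 to 30 hours, followed by several hours of adaptation. The promoter should switch on, and ethanol consumption tells us the cells are metabolically active. But they still have to build the protein, just when translation has dropped sharply.

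That's where I hesitate over the ethanol-grown test. Cells grown for several generations on ethanol make nearly all their protein with ADH2 active. Yours make much of theirs on glucose, with only the TEF1 copy working. Your 20 g/L of glucose should give roughly 2 g/L of cells and 8 g/L of ethanol, and with some ethanol still unused, I'd expect around one further doubling, possibly much less. For a stable enzyme, one doubling brings the new contribution to about half its steady level, and a 20% biomass gain brings it to about a sixth. Strong induction or rapid turnover could improve on that, but we don't know either here.

Suppose the two copies give similar steady levels. Total reductase might then be only 15 to 50% higher at the end, and about half that on average over the interval. If half the final product was already made on glucose, even a fully limiting enzyme would raise the titre by only about 4 to 12%. Triplicates could easily miss that.

So no, matching titres alone wouldn't support your conclusion. Run the batches, but measure total reductase activity in both strains midway between glucose exhaustion and 48 hours, and again at the end. If it is substantially higher throughout and the product gained after the shift still matches, you can conclude that something else limits production.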